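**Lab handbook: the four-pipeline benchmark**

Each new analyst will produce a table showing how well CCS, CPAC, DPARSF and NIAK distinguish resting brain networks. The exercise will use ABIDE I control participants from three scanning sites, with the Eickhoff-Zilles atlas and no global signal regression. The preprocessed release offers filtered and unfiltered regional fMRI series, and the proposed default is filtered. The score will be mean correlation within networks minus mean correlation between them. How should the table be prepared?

Build the main table from unfiltered series. In this release, NIAK's "filtered" regional series without global signal regression are not band-passed, while those of the other three are. The proposed default would change pipeline and filtering together.

1. Download both variants for a few subjects, keeping the atlas fixed. This leaves the filter option as the only intended difference within each pipeline.

2. Subtract unfiltered from filtered and record the maximum absolute difference. NIAK gives zero, which shows that the option changed nothing.

3. Plot power spectra using each site's repetition time, because duplicates could be both filtered or both unfiltered. A 0.01–0.1 Hz band produces a sharp drop above 0.1 Hz, and neither NIAK variant has it. Abundant slow signal is normal without filtering, and drift removal also suppresses the lowest frequencies.

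4. Confirm across your subjects, then use unfiltered files from all four pipelines. This removes the confound.

5. Calculate the score before and after matching, so that readers can see how much of the gap filtering explains. Filtering raises it only slightly in these data. Unfiltered NIAK still scores near zero, against roughly 0.05–0.25 for the others, depending on atlas.

6. Investigate that remaining gap, which is much the larger one. Check region ordering and alignment first, since the score relies on correct network membership. Then vary nuisance regression, removal of high-motion frames, slice timing, intensity normalization and registration individually, so that any change has one explanation.

A new analyst asks, "What actually causes NIAK's odd behaviour, and would the answer change these instructions?"

Neither the origin of the duplicate files nor the cause of the weak connectivity has been pinned down. The instructions hold regardless, because the files themselves show the filtering mismatch. Submit the unfiltered table, and describe NIAK's low score as a gap that persists with filtering matched.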